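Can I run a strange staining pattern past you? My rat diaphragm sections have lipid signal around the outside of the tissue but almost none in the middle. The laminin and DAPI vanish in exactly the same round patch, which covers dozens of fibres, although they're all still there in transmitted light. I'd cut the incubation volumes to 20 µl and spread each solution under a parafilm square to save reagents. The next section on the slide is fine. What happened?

An air bubble under the parafilm is the likeliest cause. Losing three different stains in the same round patch, with the fibres intact, means the reagents probably never reached it. With only 20 µl, a bubble is easily trapped. If you replaced the film between steps, the same spot may have stayed dry or kept trapping air over a slight hollow.

The other candidate is a bubble in the mountant. Look for a sharp, dark rim in transmitted light. If there is one, soak off the coverslip in PBS and remount, and see whether the signal returns.

For the next run:

1. Use 50 to 100 µl per section inside a hydrophobic pen ring, without parafilm, in a level humid chamber.
2. Keep the section wet between steps, and check that each drop covers it completely.
3. If you need parafilm to save antibody, use about 40 to 50 µl and lower it slowly from one edge. Lift and reapply it if you see air. Be generous with the cheap lipid stain and DAPI.

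You can test this section by reapplying DAPI in an open drop. Nuclei appearing in the patch would support poor reagent access. Exclude it from lipid measurements either way, and use the good neighbour or a fresh section.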